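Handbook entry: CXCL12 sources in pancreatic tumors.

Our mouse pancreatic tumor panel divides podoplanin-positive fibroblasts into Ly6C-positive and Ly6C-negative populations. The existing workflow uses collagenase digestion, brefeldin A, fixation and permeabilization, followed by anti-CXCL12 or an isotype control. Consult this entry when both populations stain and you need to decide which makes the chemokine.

Permeabilized staining also detects CXCL12 captured on the cell exterior. Brefeldin A leaves that protein in place, and isotypes cannot expose it because the staining is specific.

1. Keep brefeldin A present for about four hours, including digestion, to retain new protein.
2. Divide every sample. Stain one half intact and cold before fixing and permeabilizing it, and stain the other after permeabilization. This is the essential step, because it measures surface and total signal separately.
3. Match antibody, concentration and cytometer settings, and give each half a background control, so the readings are comparable.
4. Compare populations on total minus surface, using background-subtracted medians, because capture can inflate them unequally.
5. Check by blocking the surface with unlabeled antibody of the same clone before internal staining. Fixation alters staining, and the subtraction is an unvalidated estimate.
6. Run qPCR on each sorted population, since internal protein may be endocytosed. Assign production where transcript and internal protein agree.
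7. Examine tumor and endothelial cells before naming a main source, because they may contribute too.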